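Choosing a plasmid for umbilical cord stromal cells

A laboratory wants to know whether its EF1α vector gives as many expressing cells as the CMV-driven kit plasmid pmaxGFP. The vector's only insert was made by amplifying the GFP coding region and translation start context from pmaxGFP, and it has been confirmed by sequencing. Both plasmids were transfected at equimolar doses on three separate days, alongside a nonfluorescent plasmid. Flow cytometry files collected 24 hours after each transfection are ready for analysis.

A kit control can look misleadingly good when the competing vector encodes a different fluorescent protein. Even exchanging pmaxGFP's reporter for the closely related TurboGFP can reduce brightness and push expressing cells below the gate. In that case, one reporter must be cloned into both vectors before they are ranked. Here, however, the insert was copied from pmaxGFP with its start context, and it is the only gene on each message. The reporters are already identical, so the direct comparison is valid and no recloning is needed.

1. Select live, single cells by the same criteria in every sample.
2. Set each day's positive gate on the nonfluorescent plasmid sample, which shows the autofluorescence of cells that have been through transfection.
3. Record percent positive and fluorescence intensity for both plasmids, using the same intensity statistic throughout.
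4. For each readout, divide the EF1α vector's value by the pmaxGFP value from the same day. Pairing matters because reagent, passaging and cell density can shift results about twofold.
5. Report the three daily ratios and their geometric mean. Ratios consistently below one favor the kit plasmid, and ratios consistently above one favor the laboratory's vector. Widely scattered ratios call for more repeats.
6. Inspect the histograms. Where positives run into the negative peak, a lower percentage may reflect weaker expression per cell, so read it together with intensity.

A reproducible difference can be assigned to the vectors, and the laboratory can choose accordingly. Should the EF1α vector fall behind, its promoter and intron are the first features to examine. The result describes detectable expression in these cells at 24 hours. A further claim that one plasmid enters cells more readily would need an uptake measurement, such as plasmid qPCR on isolated nuclei, but the question asked can be answered from the files in hand.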